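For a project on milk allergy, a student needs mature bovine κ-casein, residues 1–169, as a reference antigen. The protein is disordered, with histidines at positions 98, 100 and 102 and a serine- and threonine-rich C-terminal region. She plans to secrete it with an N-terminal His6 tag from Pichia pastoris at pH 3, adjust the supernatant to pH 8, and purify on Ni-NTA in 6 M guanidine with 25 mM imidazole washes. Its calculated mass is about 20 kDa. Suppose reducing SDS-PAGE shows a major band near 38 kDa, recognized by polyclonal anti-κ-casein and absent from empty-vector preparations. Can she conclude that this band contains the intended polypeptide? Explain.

Your student has good evidence that the band is related to κ-casein. A host protein could bind nickel or cross-react with a polyclonal serum, but it should then appear in the empty-vector preparation too. The apparent mass does not rule out her product either. Disordered, proline-rich caseins migrate slowly, and Pichia can add O-linked mannose to the serine- and threonine-rich tail, slowing it further. A disulfide-linked dimer is unlikely on a properly reduced gel.

The difficulty is that the antibody recognizes epitopes, which a fragment can carry as well as the complete chain. Once glycosylation is invoked to explain an extra 18 kDa, mobility can no longer establish the length of the backbone. A shortened, heavily mannosylated chain could run in the same place as an intact, less modified one.

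Cleavage is a realistic possibility here. A disordered protein is exposed to proteases throughout secretion and culture, and pH 3 favors aspartic proteases. κ-Casein is particularly susceptible to this class around Phe105–Met106. The tagged 1–105 fragment would be only about 13 kDa and lack the main glycosylation region, making it a poor candidate for this band, but chains cut farther along the tail or near the N terminus remain plausible.

Nickel binding does not exclude them. Any C-terminal truncation keeps the tag, while a fragment that has lost the tag could still bind through histidines 98, 100 and 102, which are exposed in guanidine. Whether that cluster would withstand 25 mM imidazole is uncertain, so purification does not guarantee even the N terminus.

She can conclude that the band very probably contains κ-casein sequence, but there is a substantial risk that it is not residues 1–169, and missing epitopes would matter in an allergy reference. Before using it, she should establish both termini by mass spectrometric peptide mapping of the band, allowing for O-mannosylation, which PNGase F will not remove.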